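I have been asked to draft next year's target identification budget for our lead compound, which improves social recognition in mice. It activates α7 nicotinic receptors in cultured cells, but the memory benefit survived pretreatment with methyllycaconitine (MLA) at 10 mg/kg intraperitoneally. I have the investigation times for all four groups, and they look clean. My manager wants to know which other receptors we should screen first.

First I need to retest α7 with a blocker chosen for its measured brain occupancy. NS-6740 at 10 mg/kg subcutaneously can fill about 98% of these receptors. Our MLA dose may fill only about 16%, which a fifth more agonist would overcome, so the benefit could have survived even if it depends entirely on α7. Findings differ between labs, so I will check occupancy by radioligand binding in separate mice on our schedule. I will also test the blocker alone. The screen gets funded if the benefit outlasts verified blockade.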